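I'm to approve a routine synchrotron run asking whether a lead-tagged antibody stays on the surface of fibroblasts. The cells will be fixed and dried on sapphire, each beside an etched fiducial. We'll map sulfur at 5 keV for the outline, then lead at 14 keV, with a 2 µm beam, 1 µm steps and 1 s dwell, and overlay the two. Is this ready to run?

The beam may drift when we change energy, but the fiducials will take care of that. I'm less comfortable that we treat two successive exposures as pictures of an unchanged object. Whenever a probe deposits energy, the later measurement sees whatever the earlier one left behind, and a landmark on the support says nothing about the specimen's shape.

Our first exposure is the harsher one. At equal fluence, a thin cell takes roughly ten times the dose at 5 keV that it takes at 15 keV. Even fixed, dried cells can shrink under our settings, probably for that reason, though other labs' results are mixed. If ours do, antibody on the retreating edge will be plotted inside the earlier outline, and we'll report uptake that never happened.

So I'll send the plan back with the order reversed: lead at 14 keV first, saving full spectra, and the 5 keV outline last, at the shortest dwell that gives a clear edge. Focusing and dwell tests belong on spare cells, one of which we'll map twice to see whether our setup causes shrinkage. Because a cell could still contract during its final scan, I want photographs before and after, and a comparison of the sulfur edge with zinc from the first map. If those edges differ by more than about 2 µm, we'll lower the dose or take the outline from zinc or the initial photograph.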